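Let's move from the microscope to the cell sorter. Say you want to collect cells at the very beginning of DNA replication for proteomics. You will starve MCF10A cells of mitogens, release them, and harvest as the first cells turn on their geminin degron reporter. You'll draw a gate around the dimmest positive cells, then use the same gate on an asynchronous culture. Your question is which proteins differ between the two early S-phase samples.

What does that gate catch? It catches cells that have recently inactivated APC/C-Cdh1. In the asynchronous culture, that is roughly when synthesis begins. In released MCF10A cells, median EdU becomes detectable about an hour after reporter onset, so your tubes may differ in how many cells are detectably replicating. Whether synthesis starts late or just slowly, we don't know.

Now, that hour is a rough imaging figure from limited evidence. A gate is a different way of calling onset, so you must check.

Film both cultures with the same onset rule. As cells enter S phase, finish with 10 μM EdU for 15 minutes, fix, stain and match cells to traces. Plot median EdU by time since onset, over 50 cells per bin, and compare where the curves clear background, using one criterion across replicates. Because the sorter sees no traces, also look at EdU in pulsed cells from your actual gate.

If both gated populations are incorporating it, call them early S phase. Otherwise, describe your samples as cells collected shortly after APC/C-Cdh1 inactivation.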